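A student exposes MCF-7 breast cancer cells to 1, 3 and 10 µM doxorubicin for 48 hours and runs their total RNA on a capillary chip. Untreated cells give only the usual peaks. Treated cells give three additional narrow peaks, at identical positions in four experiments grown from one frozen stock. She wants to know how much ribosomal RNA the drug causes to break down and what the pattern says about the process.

Start with how a trace forms. Signal at each position reflects the amount of RNA of that length. Breakage moves signal out of 28S and 18S into shorter species, which gives a natural measure:

Disruption index = total abnormal peak area / (28S area + 18S area).

Clean cells under chemotherapy typically yield many fragment lengths, spread between the main peaks and below 18S. The numerator must therefore include diffuse signal, with fixed boundaries and normalization to matched controls.

Narrow peaks mean that a few lengths dominate, but they cannot reveal why. Apoptosis can produce them, and so can Mycoplasma infection, which may also inflate the index by an uncertain amount. Four experiments from one stock would share an infection, and infected cells can have intact RNA until treated. Neither her repeats nor her controls distinguish these explanations.

It follows that she must first test those cultures by Mycoplasma PCR. If they are positive, she should repeat with clean or cured and retested cells. Evidence across cell lines is thin, so that repeat matters. A switch to smearing implicates infection, while persistent bands justify studying specific cleavage.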